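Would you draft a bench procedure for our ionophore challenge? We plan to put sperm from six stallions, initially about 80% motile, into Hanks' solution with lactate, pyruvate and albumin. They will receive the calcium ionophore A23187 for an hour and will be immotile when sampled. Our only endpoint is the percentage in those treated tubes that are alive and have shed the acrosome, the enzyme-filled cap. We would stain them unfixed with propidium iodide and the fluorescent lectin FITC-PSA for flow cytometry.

Your staining suits this endpoint. The trouble with this medium arises when stallion sperm are swimming strongly: live propidium iodide staining then gives viability roughly 20–30 percentage points short of motility. Those samples call for a fixable dye, fixation, and dispersal with Triton X and Accumax. Yours will have been immobilized by A23187, and in that state the two preparations agree on the count of live, acrosome-reacted sperm.

1. Bring each ejaculate to the same sperm concentration in your medium, so that every tube receives the same amount of ionophore per cell.
2. Add your usual immobilizing dose of A23187 and incubate for the hour. Stagger the starts so that each tube reaches the cytometer after equal exposure.
3. Add propidium iodide and FITC-PSA to an unfixed aliquot at your normal working concentrations. Incubate in darkness for your standard time. The first dye enters sperm with damaged membranes, and the second binds acrosomal material once it becomes accessible.
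4. Load your usual detector settings, compensation and quadrant boundaries for this pair of dyes.
5. Select sperm by light scatter, exclude debris and gate single cells. Acquire promptly, collecting the same number from each tube, such as 10,000.
6. Count the cells that are negative for propidium iodide and positive for FITC-PSA. These are the live, acrosome-reacted sperm.
7. Divide that count by all gated sperm and multiply by 100. State this denominator in your report, since a percentage of living sperm alone would be a different quantity.
8. Average any replicate tubes within each ejaculate before comparing the stallions.

Go ahead with live staining for all six animals.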